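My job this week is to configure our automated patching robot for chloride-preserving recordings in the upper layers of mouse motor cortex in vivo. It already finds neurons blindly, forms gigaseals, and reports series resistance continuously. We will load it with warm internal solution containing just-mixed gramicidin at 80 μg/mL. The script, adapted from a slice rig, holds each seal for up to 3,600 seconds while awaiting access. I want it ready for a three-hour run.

That timeout could let one bad patch consume a third of my run. Automation does not change the membrane: with this solution, usable cortical patches open within about 10 minutes, and stragglers reportedly remain unusable. I will set the limit to 600 seconds from gigaseal, saving 50 minutes per failure. The robot will acquire when resistance plateaus below 100 MΩ and request a new pipette if it is still higher at timeout, regardless of slow drift. Support for this limit is thin, so I will save every trace and see whether successes crowd the deadline.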